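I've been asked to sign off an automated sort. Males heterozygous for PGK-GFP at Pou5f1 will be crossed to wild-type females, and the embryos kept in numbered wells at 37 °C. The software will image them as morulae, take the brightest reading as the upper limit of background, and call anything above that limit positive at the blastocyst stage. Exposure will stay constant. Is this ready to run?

The calibration treats young embryos as blanks, although some contain the marker, lodged in a gene that starts early. That relies on the marker's promoter being too weak to show yet. But a marker can come on when its host does, and an early host can bring it forward just as a late one can hold it back. Nearby enhancers are one possible cause, so far untested.

About half of my "blanks" will be carriers, and by the morula stage they should already be glowing. The brightest will set the cutoff. Any carrier blastocyst that fails to outshine it will be called negative, so I'd undercount carriers and contaminate the controls. I can't say how badly without knowing how the brightness changes.

It isn't ready. There is no single silent period for PGK knock-ins: they become visible around eight cells at Pou5f1 and only in blastocysts at Sox2, in step with strong zygotic expression of each gene. I'll take background from stage-matched embryos of a fully wild-type cross. Then I'll image a pilot batch from eight cells onward, genotype each embryo, and set the cutoff where the genotypes separate. That may let us sort morulae. Before releasing either pool, I'll check that about half are called positive.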